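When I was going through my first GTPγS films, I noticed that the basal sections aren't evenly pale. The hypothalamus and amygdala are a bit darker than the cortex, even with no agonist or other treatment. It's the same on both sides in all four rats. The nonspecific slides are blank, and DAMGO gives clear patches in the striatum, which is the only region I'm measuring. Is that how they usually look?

Yes, that's how they usually look. Basal GTPγS binding varies across the brain, and the hypothalamus and amygdala are among the regions that normally run darker, reflecting local differences in G protein abundance and resting activity. A symmetrical pattern in all four rats, blank nonspecific slides and clear DAMGO patches in the striatum all indicate that the assay is working.

Carry on with the same protocol. Compare DAMGO with basal binding in the same striatal area on adjacent sections, exposed on the same film with your standards. Decide now whether you'll measure the whole striatum or patches and matrix separately, because averaging across the whole region dilutes the patch signal.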